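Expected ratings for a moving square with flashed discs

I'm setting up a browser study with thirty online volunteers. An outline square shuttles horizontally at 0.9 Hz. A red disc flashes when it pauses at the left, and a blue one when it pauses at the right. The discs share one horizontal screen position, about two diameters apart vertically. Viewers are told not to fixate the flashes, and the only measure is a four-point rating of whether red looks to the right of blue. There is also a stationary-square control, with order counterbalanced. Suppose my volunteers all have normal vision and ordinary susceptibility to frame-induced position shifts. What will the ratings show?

Let's draw the square at each end of its travel, with the discs on one vertical line between. When the square pauses at the left, red flashes toward its right side. When it pauses at the right, blue flashes toward its left side. We tend to see brief flashes in the coordinates of a moving frame, so red should be displaced rightward and blue leftward. At 0.9 Hz the flashes are about 0.56 seconds apart, comfortably within the range where this works, and the separation can approach the square's travel.

Now we ask what else differs from the control. A moving square invites the eyes to follow it, while a stationary one doesn't, so eye movements won't cancel. If we look left during red and right during blue, red lands to the right of blue in retinal coordinates. Any failure to compensate for gaze would therefore add to the expected offset. To reverse it, viewers would need a large, consistent error in the opposite direction, which is implausible. The frame effect also survives steady fixation, so tracking matters for assigning a mechanism, but hardly for predicting the ratings.

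We have also tied colour to side. Could chromatic aberration, perhaps from spectacles, separate red from blue? It could, typically by a few minutes of arc at most, whereas the frame shift should be on the scale of degrees for an ordinary display. The same colours appear in the control, so that small bias should largely cancel, as should a general tendency to agree with the question.

We should therefore expect most volunteers to report clearly that red lies to the right of blue with the moving square, giving ratings toward the affirmative end. With the stationary square, the discs should look vertically aligned and ratings should sit near the negative end, in either testing order.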